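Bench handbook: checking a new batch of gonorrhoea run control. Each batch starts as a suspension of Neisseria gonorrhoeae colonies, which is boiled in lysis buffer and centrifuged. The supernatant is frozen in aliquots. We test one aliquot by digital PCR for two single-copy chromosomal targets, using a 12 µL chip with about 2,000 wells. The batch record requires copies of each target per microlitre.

Most people would simply pipette the sample into master mix and load the two together, and that is correct for this control. Premixing causes trouble when the aim is to count intact gonococci, since the reagents can lyse them and spread their DNA before partitioning. That job calls for cells in medium first, mix second and oil last. Our control is already a boiled lysate, so its DNA is free whichever liquid goes in first.

1. Thaw an aliquot completely and mix it, because freezing can leave the concentration uneven.
2. Prepare tenfold dilutions in low-EDTA TE buffer. Dilution reduces inhibition by the lysis buffer and ensures that some chips retain plenty of negative wells.
3. For each chip, combine 7.5 µL of 2x master mix, the primers and probes, 3 µL of diluted control, and water to 15 µL. Mix well so that every well samples the same solution.
4. Prepare another reaction with water in place of the control, to reveal contamination.
5. Load each reaction in one pass and seal with oil, which isolates the wells and limits evaporation.
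6. Run the assay's usual cycling programme, including its initial heating step to activate the polymerase and denature the template.
7. For each target, find the fraction of negative wells, q, and calculate copies per well as −ln(q). This allows for wells that received several copies. Count single and double positives alike, since both contain the target.
8. Divide by the volume of one well in microlitres. Multiply by five for dilution into the reaction, and then by the earlier dilution factor, to recover the stock concentration.
9. Confirm that neighbouring countable dilutions agree, because a low result from the stronger one suggests inhibition. Record the value as target copies per microlitre, since this preparation gives no count of intact cells.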